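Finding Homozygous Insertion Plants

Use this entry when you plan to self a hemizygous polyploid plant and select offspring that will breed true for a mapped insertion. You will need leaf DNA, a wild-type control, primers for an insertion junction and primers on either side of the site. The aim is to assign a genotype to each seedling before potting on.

Most people begin by calling every two-band plant hemizygous. However, flanking primers with no intact target can amplify a same-sized related locus. This disguises homozygotes at one Camelina sativa T-DNA site, so check unproven assays in other polyploids too.

1. Genotype at least 12 carriers. If about a third lack the flanking band, keep the assay, because it reveals homozygotes. If few or none do, continue.
2. Sequence both products from each two-band plant, and a wild-type flanking product. A sibling cannot stand in, because true hemizygotes read correctly.
3. Align flanking reads with the junction's genomic portion at bases that distinguish the copies. Matches support hemizygosity. Consistent mismatches indicate a probable homozygote if the wild type matches.
4. For off-target products, widen the interval and add 3' mismatches to the homeologs to improve specificity. Call carriers that lose the band homozygous, provided the wild type and on-target siblings retain it.
5. If all carriers read on target, false bands do not explain the shortage. Suspect an abnormal insertion and use another.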